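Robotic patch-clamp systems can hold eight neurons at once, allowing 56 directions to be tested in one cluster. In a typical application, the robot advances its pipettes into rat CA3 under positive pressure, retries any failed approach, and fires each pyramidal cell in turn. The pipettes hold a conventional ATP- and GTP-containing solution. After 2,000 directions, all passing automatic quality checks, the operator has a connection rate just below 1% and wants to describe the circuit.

A hasty report would call the circuit sparse, with a narrow interval around a possibly biased number. Each robotic approach expels internal solution, just as a manual one does, and its nucleotides may suppress excitatory transmission before any quality check runs. More recordings cannot remove this bias. Rat CA3 can appear 1% connected when the rate without nucleotides is nearer 4–5%.

Run the robot with standard and ATP/GTP-free solutions in interleaved, separate slices, using the same solution in all eight pipettes. Match age, temperature, subregion and spacing, and collect roughly 500 directions per condition across several animals. Reduce pressure, cap retries and monitor rundown. Calculate connections per tested direction and the ratio between solutions, with intervals clustered by animal. A clear increase without nucleotides indicates masking.

Before blaming cut axons, trace filled cells for contacts between apparently unconnected partners. Where possible, cross-check with voltage imaging, which needs no pipettes.

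The mechanism is unproven and the effect's size uncertain. Until it is measured on this instrument, report a detection rate alongside the solution's composition.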